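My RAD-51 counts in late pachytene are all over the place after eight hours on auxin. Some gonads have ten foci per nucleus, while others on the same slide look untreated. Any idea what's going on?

Most likely the depletion differs between animals. Gonads that are either strongly affected or entirely normal suggest silenced germline TIR1, or a TIR1 or degron allele that is still segregating. Uneven auxin exposure can contribute too. Genotype a dozen single worms, check TIR1 fluorescence if it is tagged, and use fresh 1 to 4 mM plates with thin lawns, picking only animals that stayed on the agar.

Timing comes next. Nuclei slow down in mid-to-late pachytene, covering only about five or six rows in eight hours, so the affected ones may just be reaching late pachytene in some animals. Stage tightly as L4s and compare 8 with 16 and 24 hours. The other candidate is uneven antibody penetration, which you can reduce by scoring only fully extruded gonads and keeping fixation times constant.

To tell these apart, costain for your tagged protein and score RAD-51 along the whole gonad. If the normal-looking gonads retain the protein, depletion failed. If it is gone and foci are elevated more distally, you sampled too early. If even the usual early to mid pachytene foci are missing, blame the staining. You can check those last two on the slides you already have.

Should depletion stay patchy, thaw an earlier stock or cross in another germline TIR1 driver.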